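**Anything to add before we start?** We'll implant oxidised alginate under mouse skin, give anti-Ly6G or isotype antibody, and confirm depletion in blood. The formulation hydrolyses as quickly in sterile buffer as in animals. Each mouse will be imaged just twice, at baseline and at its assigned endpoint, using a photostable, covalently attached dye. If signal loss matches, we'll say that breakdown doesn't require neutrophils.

**Best answer:** Most people would ask about bleaching, but two exposures of a stable dye make that negligible.

More interesting is your supposedly neutrophil-free group, because target cells hiding in a negative group shrink any contrast. Soon after a mouse heart attack, a fluorescent reporter misses most activated fibroblasts, probably through lag, so they contaminate the "inactive" fraction. Likewise, neutrophils that evade an antibody probably keep oxidising hyaluronic acid gels, which is why unchanged degradation there can't exclude them.

For leftovers to conceal an effect, though, the reaction has to depend on cells. Water alone degrades your alginate at the full rate, so there is no cellular requirement for survivors to mask. Go ahead with your two groups, normalise to baseline, and read matching curves as you propose. You don't need oxidase-deficient or irradiated mice.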